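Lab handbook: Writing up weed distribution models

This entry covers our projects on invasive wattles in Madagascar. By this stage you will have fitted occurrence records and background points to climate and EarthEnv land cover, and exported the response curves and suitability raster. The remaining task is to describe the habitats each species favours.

Map each pixel's largest class score before describing any habitat.

1. Read all class responses together. Scores reflect both cover and agreement among source maps, so disagreement can mimic avoidance of nearly everything.
2. Calculate C = max(class scores), excluding open water. Include unmodelled land classes, because one may dominate the pixel.
3. View C alongside suitability, and compare presences against background, because there is no accepted threshold.
4. Where suitable sites have low C, withhold avoidance and edge claims, because mosaics, poorly fitting classes and misclassification all produce that pattern.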